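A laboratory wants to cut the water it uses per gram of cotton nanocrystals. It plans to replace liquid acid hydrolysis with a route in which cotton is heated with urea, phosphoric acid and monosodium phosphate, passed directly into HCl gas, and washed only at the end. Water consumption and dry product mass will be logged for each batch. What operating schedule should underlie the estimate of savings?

Begin with the quantity being reported:

Water per gram = water used across all batches / mass of usable nanocrystals.

A lost batch consumes water and contributes no product, so the saving depends on the cotton surviving hydrolysis.

Next, consider what enters the reactor. With washing left until the end, everything remaining after heating meets the acid. At 105 °C, urea decomposes slowly, and the mixture goes on losing mass for at least two days. Stopping at apparent dryness therefore shortens the cure. Such cotton blackens permanently, almost on contact with room-temperature HCl gas, probably because of residual urea or its decomposition products. Cotton cured for 72 hours does not.

The schedule follows from this. Combine anhydroglucose units, phosphoric acid, monosodium phosphate and urea in water at 1:0.5:0.5:4.7 by moles. Cure for 72 hours at 105 °C with venting, accepting light surface browning. Blend, allow ambient moisture uptake to about 6.5 wt% of the mixture, and hydrolyze unwashed for four hours in 1.1 bar HCl at room temperature.

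The extra oven time requires no rinse water, so base the estimate on three-day cures.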